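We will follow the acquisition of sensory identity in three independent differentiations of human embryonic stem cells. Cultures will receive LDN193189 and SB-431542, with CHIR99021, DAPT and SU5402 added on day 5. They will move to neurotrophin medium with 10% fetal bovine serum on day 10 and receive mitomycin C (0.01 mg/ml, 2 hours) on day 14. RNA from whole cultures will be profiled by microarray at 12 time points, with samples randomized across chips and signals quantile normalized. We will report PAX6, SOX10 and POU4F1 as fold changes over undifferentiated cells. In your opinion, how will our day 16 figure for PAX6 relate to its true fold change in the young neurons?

PAX6 RNA first arises when dual SMAD inhibition drives the stem cells toward neuroectoderm. With CHIR99021, DAPT and SU5402 arriving on day 5, some cells will turn toward SOX10-positive neural crest and then POU4F1-positive sensory neurons, which express little or no PAX6. Others are likely to remain as central-type progenitors rich in PAX6. The transcript therefore stays mainly with the cells that did not become sensory neurons, and these can keep dividing after the move to serum on day 10.

Mitomycin C might seem to remove that source. However, it crosslinks DNA and stops division, with death and detachment following over days or longer. Two days after treatment, many arrested cells should still be attached and contain RNA. Medium changes remove only those that have detached, and whole-culture lysis pools the remainder with the neurons.

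The resulting signal is an average weighted by each population's share of the RNA. As a rough illustration, if progenitors supply 20% of the RNA and express PAX6 at 100 times the stem cell level, while neurons express it at twice that level, the culture shows about a 22-fold rise against a true neuronal value of two. Even a 5% share gives about sevenfold.

On the array, background added to the low stem cell signal will compress the ratio. That works in the opposite direction, but it pulls the figure toward one and is unlikely to cancel the excess when the neurons are themselves near baseline. Chip randomization and quantile normalization cannot separate the contributing cells.

The day 16 figure will most likely overstate the PAX6 fold change in the young neurons, plausibly severalfold or more. It should be reported as a whole-culture value that largely reflects residual progenitors, and a later decline may reflect their loss. Co-staining for PAX6 and POU4F1 on day 16 would confirm the source, while a neuronal fold change requires sorted neurons or single-cell measurements.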